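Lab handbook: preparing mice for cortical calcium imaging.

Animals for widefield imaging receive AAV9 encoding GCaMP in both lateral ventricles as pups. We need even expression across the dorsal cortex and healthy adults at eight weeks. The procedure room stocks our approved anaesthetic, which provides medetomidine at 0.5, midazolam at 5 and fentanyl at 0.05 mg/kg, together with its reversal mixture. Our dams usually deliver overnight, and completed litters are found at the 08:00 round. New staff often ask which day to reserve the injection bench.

Most people would reserve the same morning to maximise spread, or the next to be cautious. With our mixture, either choice is likely to kill every treated pup.

1. Reserve 14:00 two days after finding the completed litter. The youngest pup is then at least 54 hours old, within the tolerated window of 48-72 hours.
2. Recount the pups beforehand, because a dwindling litter may fail even untreated.
3. Once anaesthesia is deep, inject at most 2 µL per side, and reverse within 30 minutes of induction. Supply the veterinarian's chosen analgesic, as reversal also removes opioid pain relief.
4. Leave the recovery record open for 24 hours. Pups dosed too young rouse normally and die 12-24 hours later, so provide warmth and revisit breathing, colour and milk spots through the night and following day, then daily.
5. Try a few animals alongside untreated siblings before scaling up, since the 48-hour line is an estimate from scant data.
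6. Correct patchy GCaMP in sections by altering titre, capsid or sites. Going younger requires approval for a different anaesthetic, because extra care is not a proven safeguard.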